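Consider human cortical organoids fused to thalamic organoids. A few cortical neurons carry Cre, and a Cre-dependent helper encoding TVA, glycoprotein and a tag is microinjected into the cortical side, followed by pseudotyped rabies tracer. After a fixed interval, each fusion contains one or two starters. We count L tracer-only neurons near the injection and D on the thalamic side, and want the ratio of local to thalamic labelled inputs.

Tracer reaches a tag-negative cell by two routes. It crosses from a starter, giving T local cells, or enters directly through TVA leaked without Cre, giving B. Thus L = T + B. Leaky cells apparently supply too little glycoprotein for distant spread, so D gains nothing.

The naive ratio is therefore L/D = T/D + B/D. With few starters, B can rival T, which would double the answer.

Removing Cre sets T to zero and exposes B. Prepare several no-Cre fusions with matching batches, doses, injection positions and sampling. Use the same interval, since B grows with time. Organoid behaviour cannot be assumed from brain tissue, so confirm that their thalamic sides stay unlabelled.

Taking averages and rearranging gives the corrected ratio, (mean L − mean B)/mean D. Bootstrap fusions in both groups for an interval.

Because an individual fusion's B is unknown, also evaluate (L − Bmax)/D using the largest control count, a severe test though not a strict bound. Retain fusions with L ≤ Bmax as locally indistinguishable from background, and assert only conclusions that withstand this subtraction.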